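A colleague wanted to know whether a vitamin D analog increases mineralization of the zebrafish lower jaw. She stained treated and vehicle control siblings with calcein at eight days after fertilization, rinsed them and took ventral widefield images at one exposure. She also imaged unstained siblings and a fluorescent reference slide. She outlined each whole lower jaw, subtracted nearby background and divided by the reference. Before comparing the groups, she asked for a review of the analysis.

The question to ask of a whole-jaw outline is whether it encloses stained tissue other than bone. In zebrafish from about four weeks of age, it does. The jaw skin then bears breeding tubercles, whose dead keratinized caps absorb calcein. Those caps can be shed within a day, with staining returning 7–14 days later, so in older fish they must be excluded by depth or position.

These fish are eight days old. Their tubercles have not formed, and there are no caps to stain or shed. Her outline is appropriate, and she has no need for an epidermal mask or confocal imaging on that account. She should finish as planned.

1. Confirm that both groups had the same dye concentration, staining time, rinses and illumination, since any of these can change brightness.
2. Code the file names so that treatment is hidden. Reject images with saturated pixels, poor focus or a tilted head, applying the same rules throughout.
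3. Keep the whole-jaw outlines, using the same landmarks in every larva. Place the background region away from other stained bones and from dye in the gut.
4. Compute F = (mean jaw − mean background) / mean reference for each animal.
5. Subtract the average F of the matching unstained siblings to allow for autofluorescence.
6. Compare treated and control values, reporting the difference with a confidence interval. If the compound was added to shared dishes, count the dish as the replicate.
7. Check body length alongside fluorescence, because a treatment that changes the pace of development also changes how much bone is present at a given age.

A higher value in the treated larvae can be read in the ordinary way, as greater calcein labeling of the developing jaw. The analysis can go ahead on the images she already has.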